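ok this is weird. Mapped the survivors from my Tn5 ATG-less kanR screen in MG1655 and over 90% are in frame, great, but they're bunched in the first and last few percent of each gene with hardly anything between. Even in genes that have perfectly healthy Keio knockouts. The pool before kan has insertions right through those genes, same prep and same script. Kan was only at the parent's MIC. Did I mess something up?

Probably not. Your even starting pool and 90% in-frame survivors say the library, mapping and selection worked. Being in frame doesn't guarantee resistance, and KanR survivors in E. coli can bunch at both gene ends, even in nonessential genes at the parent's MIC. Keio knockouts only show that the gene is dispensable, so they don't predict whether a fusion works. Mid-gene fusions may be impaired by a broken domain or an unstable transcript, but neither is established, and the pattern doesn't hold for every reporter and host.

To check:

1. Divide selected by input in-frame sites along genes, using narrow end bins and separating essential from nonessential genes. Expect two peaks in both groups.
2. If the cause matters, overlay internal survivors on AlphaFold structures of cytoplasmic proteins. Enrichment in linkers and disordered regions would support folding. Then build early, middle and late fusions in one well-expressed gene, and compare MICs, transcript levels and blots of soluble and pellet fractions.

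If you're finding translated ORFs, carry on, keeping sites that recur in two independent selections. Just score long genes by their ends, and don't treat empty middles as untranslated or essential.

If you need internal coverage, try reselecting the same pool at 25 to 30 °C in case folding is limiting, rechecking the parent's MIC there. Lowering kan further would mostly add background. Failing that, try a translationally coupled reporter, where upstream translation switches on KanR as a separate protein, and verify that it remains frame dependent.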